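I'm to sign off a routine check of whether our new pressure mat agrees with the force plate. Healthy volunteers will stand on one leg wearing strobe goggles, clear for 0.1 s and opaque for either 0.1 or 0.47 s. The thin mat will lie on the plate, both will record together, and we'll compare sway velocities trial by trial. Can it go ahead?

One control here shifts two things, which can spoil any ranking of its settings. Longer opacity hides more but flickers more slowly. For reasons still unsettled, healthy sway plateaus by roughly 50% occlusion, and unstable ankles may do worse at the faster setting. Our two conditions will probably produce similar sway.

That would matter if I needed one to be harder. But both instruments witness the very same movement, and my question is only whether they report it alike. Whatever the goggles do reaches both. I'll approve the plan unchanged, take mat minus plate for each trial, and report bias and limits of agreement, allowing for repeated trials per person.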